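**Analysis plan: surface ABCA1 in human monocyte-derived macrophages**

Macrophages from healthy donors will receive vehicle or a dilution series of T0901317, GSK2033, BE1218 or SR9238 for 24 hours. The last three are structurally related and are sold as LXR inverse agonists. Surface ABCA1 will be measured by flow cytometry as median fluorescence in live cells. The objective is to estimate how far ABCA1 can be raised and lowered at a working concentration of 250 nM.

Ligands will be classified before any pooling, because supplier labels and structural similarity do not fix direction. BE1218 can partially activate an astrocytoma ABCA1 reporter that GSK2033 and SR9238 suppress, although this may not extend to macrophages. Using separate pilot donors, we will compute 100 × (compound − vehicle)/(T0901317 maximum − vehicle) within each donor. Positive values at 250 nM will define inducers, negative values will define suppressors, and values within replicate error of zero will remain unclassified. SRC1 recruitment to LXRβ will serve as supporting evidence, with the cellular response taking precedence.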